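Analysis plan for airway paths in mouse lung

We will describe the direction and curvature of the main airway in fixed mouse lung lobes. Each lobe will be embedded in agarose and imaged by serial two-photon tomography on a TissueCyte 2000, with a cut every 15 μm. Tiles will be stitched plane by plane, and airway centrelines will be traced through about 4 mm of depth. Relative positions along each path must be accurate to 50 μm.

Every block will be cast with spherical reference beads around the lobe. Slices through a sphere share a lateral centre, so apparent bead movement exposes plane displacement that tissue alignment would confuse with airway direction. In agarose-embedded tumours, TissueCyte 2000 stacks drift by up to a few hundred microns from end to end while successive planes stay within about 20 μm. Whether lung behaves similarly is unsettled, but such drift would exceed our tolerance.

We will use fluorescent agarose beads of about 90 μm, at a few hundred per plane, throughout the depth. After segmentation, radially symmetric fits will give each centre and its uncertainty σ, and poor fits will be dropped. Beads will be linked between consecutive planes by nearest neighbour and must appear in two or more physical sections. Some will be reserved for validation.

Plane offsets d will be estimated jointly by minimising Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²), where x_bi is the centre of bead b in plane i. The first offset will be zero, and y will be treated identically.

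We will graph offsets with their uncertainties against depth for each side of the lobe. Stacks with all offsets well under 50 μm will remain uncorrected. Regional disagreement will prompt a search for rotation, deformation or stitching faults. Shared offsets will be subtracted, after which reserved beads must show no lean. Because this misses common bead bias and tissue movement within the gel, airway tilt will also be compared with an independent scan made before cutting.

A reviewer may ask, "What produces the drift, and would a different cause change your plan?" The blade might push the block or stage, and stitching planes separately might contribute. Neither explanation is confirmed, but the beads measure a shared shift from either source. We will therefore include them in all blocks.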